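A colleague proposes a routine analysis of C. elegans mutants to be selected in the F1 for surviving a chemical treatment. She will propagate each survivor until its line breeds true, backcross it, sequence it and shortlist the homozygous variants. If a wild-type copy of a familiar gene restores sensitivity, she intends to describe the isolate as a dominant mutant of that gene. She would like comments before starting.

Most people would begin with homozygous variants and rescue, and these do identify what the final line depends on. They do not show why a heterozygous founder survived. In worms on excess iodide, certain pairs of recessive mutations protect double heterozygotes although neither protects a single heterozygote. One member of a pair can then vanish from the line. Support for that disappearance amounts to one isolate with tightly linked mutations, so in her screen it is a possibility to plan for.

The main revision is to sequence the earliest material, before any backcross, without discarding heterozygous calls. She should also cross each established line to wild type and score verified heterozygotes of the founder's sex at the original dose. A complete lack of survivors sends her to the early material for a partner. Any survival leaves two explanations, true dominance or a partner still in the line, which a CRISPR copy of the allele in a clean background will distinguish.

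I recommend that she test that copy in both heterozygotes and homozygotes, and reserve the word "dominant" for alleles that protect the heterozygotes.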